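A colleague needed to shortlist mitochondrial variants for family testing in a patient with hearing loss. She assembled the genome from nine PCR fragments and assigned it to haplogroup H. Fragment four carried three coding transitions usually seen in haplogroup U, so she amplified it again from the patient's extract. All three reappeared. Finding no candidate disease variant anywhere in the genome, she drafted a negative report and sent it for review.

The report should wait, because the repeat ties only fragment four to this patient. Since mtDNA does not recombine, U markers confined to one fragment of an H genome suggest two sources. Ordinarily the lone fragment is the stray, but this one came back from the extract. The other eight could belong to someone else, leaving most of the patient's genome unexamined.

Make fresh products from the original extract for both sides. Read fragment four completely, with overlaps, and at least one other fragment at sites separating H from U. Check all nine if DNA permits. Stored amplicons would simply carry any swap forward.

Assign each result a lineage separately. If four holds and the majority turns to U, resequence the entire genome and restart the variant search. If both lineages persist, look for contamination or nuclear copies. Treat the three changes as private only if both sides reproduce and fit one lineage. Also look through the batch for a near-identical H genome, since another patient's report may be affected.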